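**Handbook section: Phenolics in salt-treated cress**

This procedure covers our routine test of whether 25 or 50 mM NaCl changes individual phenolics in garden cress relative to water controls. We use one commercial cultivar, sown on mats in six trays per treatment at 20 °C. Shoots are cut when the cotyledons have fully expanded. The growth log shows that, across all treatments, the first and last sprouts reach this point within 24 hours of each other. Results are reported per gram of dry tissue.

Harvest each tray once and process its shoots as a single sample. Separate harvest groups are needed when a lot yields quick and slow sprouts, ready perhaps a week apart. Those groups can differ in phenolics by more than salt changes them and can react differently to it, so they must then be sampled apart and entered as a factor. Our cress is all ready within a day, which leaves nothing to divide.

1. **Assign treatments and shelf positions at random.** This prevents gradients in light or temperature from being mistaken for salt effects.
2. **Sow equal amounts, enough to give comfortably more than 0.1 g of dry shoots per tray.** An extraction takes about that much, and equal sowing keeps crowding comparable.
3. **Record when each tray is ready, and cut them all in one session.** This matches developmental stage, exposure time and time of day.
4. **Cut at the same point on every stem, leaving roots and seed coats behind.** Organs differ in composition, so every sample must contain the same parts.
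5. **Combine, count and weigh each tray's shoots, then freeze them promptly.** Cut tissue left warm can lose phenolics through oxidation.
6. **Freeze-dry, reweigh and grind each sample thoroughly.** Salt can change water content, and a well-mixed dry powder represents the tray fairly.
7. **Extract and run the samples in random order, with standards.** This keeps instrument drift from lining up with treatment.
8. **Fit salt level as the factor for each compound and chemical class.** Use the six trays as replicates, since salt was applied to trays. Report individual compounds as well as totals, because rises and falls can offset each other.

Look at the growth log again whenever the seed lot or salt range changes. As long as the sprouts still develop together, this procedure stands.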